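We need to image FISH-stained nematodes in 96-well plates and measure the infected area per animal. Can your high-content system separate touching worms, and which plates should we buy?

Worm-specific software can usually separate lightly touching animals, but tangles are unreliable, so ask for a trial on your own plate before committing to a system. Exporting images to CellProfiler's WormToolbox is a good fallback.

Buy black-walled 96-well plates with flat, thin, optical polymer bottoms. Glass of about 0.17 mm is worth the extra cost mainly for high-resolution imaging.

Start with 30 to 50 adults per well, washed in PBS with 0.1% Tween 20 to reduce clumping, and image whole wells at 4x, or 10x for small foci. Outline the animals using brightfield or a counterstain, exclude unresolved clusters, and report FISH-positive area as a fraction of body area. Keep exposure constant, and set the threshold using probed, uninfected worms, because gut autofluorescence can pass for infection.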